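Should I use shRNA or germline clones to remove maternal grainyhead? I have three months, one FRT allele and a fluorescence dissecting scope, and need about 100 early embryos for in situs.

I'd use germline clones, since you have the FRT allele and shRNA may leave residual product. Mark them with GFP: the common 2R ovoD chromosome is lethal over grh, probably because its insertion disrupts the gene. Three months should suffice, depending on yield.

- Cross hsFLP; FRT grh/CyO virgins to matching FRT ubi-GFP males, and heat-shock larvae at 37°C for an hour on two consecutive days. Mate straight-winged daughters to non-GFP males and hand-pick GFP-negative embryos before fixing. These come from mutant clones and will be scarce, so pilot this now and multiplex your probes.
- To remove zygotic grh too, use grh/CyO, ftz-lacZ fathers and add a lacZ probe, since balancer GFP appears too late. However, ftz-lacZ may go undetected without maternal grh. If well under half stain, validate another marker or report zygotic genotype as unknown.
- Order a VALIUM20 or VALIUM22 shRNA line and a maternal GAL4 driver as backup. Switch if sorting yields too few embryos, and check knockdown by qPCR.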